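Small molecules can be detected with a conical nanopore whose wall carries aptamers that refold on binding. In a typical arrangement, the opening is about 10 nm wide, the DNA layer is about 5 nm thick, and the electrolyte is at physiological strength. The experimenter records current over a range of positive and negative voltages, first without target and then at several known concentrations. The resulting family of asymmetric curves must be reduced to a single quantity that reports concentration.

The appropriate quantity is the fractional change on the low-current branch, S = (|I| − |I0|)/|I0|, where I0 is the target-free current. Evaluate it near +0.5 V when the inner electrode is referenced to the bath, after verifying that this polarity conducts less.

The larger current is usually a poor reporter because binding does not scale conductance uniformly. Refolding alters both the layer's charge density and, it is thought, the mobility of ions within it. Contraction affects current magnitude as follows.

| Branch | Denser charge | Slower ions | Net effect |
|---|---|---|---|
| High current | Increase | Decrease | Little change |
| Low current | Decrease | Decrease | Clear decrease |

Expansion reverses each contribution, so S is positive for an expanding aptamer and negative for a contracting one.

Establish the useful concentration range from standards, since it need not match solution affinity. A scrambled sequence should give no response. This account rests on few systems, and the balance may shift with geometry, salt or surface charge, so calculate S at both polarities for any new design.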